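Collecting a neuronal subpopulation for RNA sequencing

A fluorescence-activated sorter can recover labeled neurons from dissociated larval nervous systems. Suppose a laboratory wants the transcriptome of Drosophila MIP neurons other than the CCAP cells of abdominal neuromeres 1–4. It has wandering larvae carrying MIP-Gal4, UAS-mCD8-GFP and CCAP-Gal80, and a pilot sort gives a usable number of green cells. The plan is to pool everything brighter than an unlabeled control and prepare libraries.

The purity of this pool depends first on the Gal80 promoter. A cell goes dark only if it makes enough Gal80 for its Gal4, and CCAP-Gal80 falls short against MIP-Gal4 in neuromeres 1–4. The unwanted neurons can therefore pass the gate and contribute their abundant peptide transcripts. Because they also express both bursicon subunits, Burs-Gal80 and Pburs-Gal80 offer another route, and both suppress the reporter there.

In general, list every marker of the cells to be excluded and treat each corresponding Gal80 as a candidate. Combine each with the actual driver and reporter, then stain intact nervous systems for GFP and the peptide at the collection stage. Accept a line when the unwanted cells are peptide-positive and GFP-negative in every relevant segment while the wanted cells stay green. This check matters because the ranking comes from qualitative staining and may change with the insertion or driver.

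Finally, account for coverage. The CCAP/MIP neurons of neuromeres 8–9 lack bursicon, so expect them in the sorted pool and describe the libraries accordingly.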